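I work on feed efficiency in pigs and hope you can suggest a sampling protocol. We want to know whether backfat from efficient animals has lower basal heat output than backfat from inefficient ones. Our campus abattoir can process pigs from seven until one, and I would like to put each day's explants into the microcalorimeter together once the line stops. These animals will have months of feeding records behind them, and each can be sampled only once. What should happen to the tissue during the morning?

Plan around DMEM at 37 °C, and settle the choice with a pilot before using the recorded pigs. In mouse brown and inguinal fat, six hours on ice lowers basal heat, whereas warm DMEM largely preserves it. Mouse brown fat loses about half even in iced BIOPS, a buffer designed to protect mitochondria. How pig backfat responds is unsettled, and your animals are too costly to stake on either condition.

1. Make high-glucose DMEM with GlutaMAX, HEPES and 1% BSA. Bring one portion to 37 °C and put another on ice.
2. At seven, take backfat from several spare pigs, always from the same site and layer. Cut and weigh similar pieces. The 40–175 mg used for mouse inguinal fat is a reasonable size to try first.
3. Divide each pig's pieces between the two portions immediately, and leave them for six hours, your longest wait.
4. Just before one, cut fresh pieces from several comparable pigs. You need these because warm and iced samples alone cannot tell you which is closer to the starting value.
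5. Load all three sets in DMEM in the same run, with vials of medium alone. Give them 30 minutes of equilibration and 15 of stabilization.
6. Record heat, subtract the blanks and compare absolute output per gram, treating pigs as the replicates.

Judge the conditions on basal output itself. An isoproterenol challenge is a poor substitute, since mouse brown fat still responds strongly when its baseline has fallen, and the smaller denominator enlarges the fold change.

My expectation is that the warm pieces will come closest to fresh ones. Adopt the condition that matches fresh tissue for every study pig, and alternate efficient and inefficient animals on the line. Should neither match, break the morning into smaller, staggered runs and load each straight after sampling.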